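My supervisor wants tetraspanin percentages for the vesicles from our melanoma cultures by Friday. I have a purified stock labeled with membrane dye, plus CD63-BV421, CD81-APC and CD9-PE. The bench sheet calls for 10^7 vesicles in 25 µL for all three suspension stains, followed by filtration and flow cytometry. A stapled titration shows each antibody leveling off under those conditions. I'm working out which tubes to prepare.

First I'll run CD63 at 10 µg/mL in 100 µL beside the 25 µL version, with 10^7 vesicles in each. The smaller tube may show only a quarter as many positives, even though CD81 and CD9 can stain equally well in either. The stapled curve can't exclude this, because doubling concentration may do nothing where dilution helps. Then, marker by marker, I'll vary volume and dose and drop to 2.5 × 10^6 vesicles, with isotypes throughout, until the percentage stops climbing. Larger volumes are untested, so I won't claim that 100 µL labels everything.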